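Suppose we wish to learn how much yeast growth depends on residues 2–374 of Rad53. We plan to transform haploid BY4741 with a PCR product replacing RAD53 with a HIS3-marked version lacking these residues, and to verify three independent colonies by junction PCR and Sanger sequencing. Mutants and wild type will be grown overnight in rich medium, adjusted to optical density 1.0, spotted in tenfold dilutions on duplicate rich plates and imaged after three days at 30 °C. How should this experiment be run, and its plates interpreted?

Make the deletion in a diploid and dissect tetrads, because the haploid mutant should be dead, and plates from the planned experiment would mislead you.

Rad53 is essential in BY4741, and residues 2–374 include the FHA1 domain and much of the kinase domain. Without its activity, cells cannot adequately relieve Sml1's inhibition of ribonucleotide reductase. Any His+ survivors will therefore probably carry a suppressor, such as loss of SML1, or retain an intact RAD53 copy. Junction PCR and sequencing can look correct in either case. Three independent colonies offer no protection, since all passed through the same selection, and their growth would make an essential region look dispensable.

Instead, replace one allele in BY4743, verify it, sporulate and dissect. Expect two viable spores per tetrad, both His−. Confirm that a URA3 plasmid carrying RAD53 rescues the mutant, then spot the dilutions on 5-FOA to select for plasmid loss. Wild type and an sml1Δ version of the mutant should grow, while the mutant alone should give only rare escapers, meaning that these residues are required for viability.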